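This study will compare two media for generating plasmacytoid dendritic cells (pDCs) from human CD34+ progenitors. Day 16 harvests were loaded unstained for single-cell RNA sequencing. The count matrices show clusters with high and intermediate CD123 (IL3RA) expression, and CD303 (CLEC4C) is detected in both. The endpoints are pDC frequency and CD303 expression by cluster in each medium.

We will analyze CD303 expression as measured. In antibody-stained cultures, CD123-intermediate cells can appear falsely positive, probably through CD64 binding, which warrants human IgG plus an Fc blocker. Our measurements are transcript counts from unstained cells, so that mechanism cannot operate and no blocking comparison is needed. After routine quality filtering, doublet removal and ambient RNA correction, we will annotate pDCs by their overall expression profile, including CLEC4C, TCF4 and IRF7. We will then compare their share of retained cells, and each cluster's CLEC4C expression, between media within donors.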